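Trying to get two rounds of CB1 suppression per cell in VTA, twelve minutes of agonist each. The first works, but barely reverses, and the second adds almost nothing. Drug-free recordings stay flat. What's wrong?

Most likely the first dose never leaves. Agonists such as WIN 55,212-2 and CP 55,940 are so lipophilic that after twelve minutes of exposure they can stay in the slice for over an hour, leaving little for a second application to suppress. Your flat controls argue against rundown.

The other possibility is that twelve minutes of CB1 activation has induced long-term depression. To distinguish them, apply AM251 at 2 to 4 µM after the first round and allow 20 to 30 minutes. Recovery points to lingering agonist, while persistent depression suggests plasticity, provided the antagonist blocks the effect when given first. AM251 won't wash out either, so this ends the experiment.

For two rounds in one cell, try depolarisation-induced suppression, stepping to 0 mV for 5 to 10 seconds with low internal EGTA. It recovers within a minute or two, but check that your input shows it, as it can be modest in VTA. Brief local puffs of 2-AG, which the tissue degrades, are another option. If you only need to detect CB1 sensitivity, try 1 µM WIN for just 2 minutes at 10 to 12 ml/min and 32 °C. This submaximal pulse can wash out of submerged hippocampal slices in about 5 minutes, probably because little accumulates, but recovery in VTA or after a second pulse is uncertain, so pilot it. With any of these, show that two control rounds recover and match before putting a treatment between them.

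If you need the full, steady effect of bath agonist, use one application per slice and compare interleaved control and treated cells. Clean the chamber and lines with ethanol and then water between slices, or replace the tubing, because carryover will shrink your first response too.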